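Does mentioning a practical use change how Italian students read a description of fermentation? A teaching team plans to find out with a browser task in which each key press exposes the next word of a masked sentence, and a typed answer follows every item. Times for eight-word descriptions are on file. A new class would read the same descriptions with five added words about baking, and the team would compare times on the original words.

Each recorded time is the interval between two key presses, and it reflects the word, the reader and the circumstances of testing. For shared words, write the difference in mean log time between classes as

D = M + L + C,

where M comes from mentioning a use, L from lengthening, and C from cohort or setup. Reading D as M assumes that L + C is zero.

That assumption fails in online Czech reading with this display and typed answers, where groups given lengthened sentences spend roughly a quarter less time on unchanged words. How the gap divides between L and C is unsettled, as is its extension to Italian. A similar gap here would be credited to baking.

Neutral thirteen-word controls, randomized alongside the baking versions, are the choice if they cost nothing and preserve the question. Otherwise, the equation shows how to isolate L in a pilot.

1. Remove M by comparing the short descriptions with neutrally lengthened ones.
2. Remove C by assigning readers randomly during one period, holding trial counts, fillers and question types constant.
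3. Avoid local effects by analyzing only shared words that neither end either version nor directly follow an insertion.
4. Preserve L by leaving each reader's baseline speed unsubtracted. Everyone sees one length, so subtraction would erase the group difference.
5. Fit log(time) ~ length * trial + (1 | participant) + (1 | item), adding random slopes the data support. Standardize trial number, and code short as −0.5 and long as +0.5.
6. The codes differ by one, so the length coefficient b estimates L at the average trial. Convert it and its confidence limits to percentages with 100 × (exp(b) − 1).

If the interval excludes every difference large enough to matter, keep the original materials and run both conditions concurrently. Small pilots seldom achieve that precision. With a gap or an inconclusive interval, first try making every description thirteen words long and collecting a new baseline alongside the baking condition.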